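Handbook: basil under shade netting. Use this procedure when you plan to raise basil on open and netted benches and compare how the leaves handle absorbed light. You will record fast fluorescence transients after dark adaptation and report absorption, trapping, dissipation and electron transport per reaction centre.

1. Sample leaves of one age, so that age cannot pass for a shade effect.
2. Export fluorescence at 50, 100 and 300 µs, 2 ms (FJ) and the peak (Fm). You need these because standard fluxes ignore connectivity, the sharing of excitation among photosystem II units. Its estimate is higher in Phalaenopsis 'Edessa' grown in low light, where correction can reverse differences or leave them non-significant. Whether netted basil follows suit needs checking.
3. Quantify each trace's early curvature, from which connectivity is estimated:
   W = (F100 − F50)/(FJ − F50)
   WE = 1 − [(FJ − F300)/(FJ − F50)]^(1/5)
   VJ = (FJ − F50)/(Fm − F50)
   C = (WE − W)/[VJ × W × (1 − WE)]
4. Multiply each trace's fluxes by its own 1 + C, since a pooled factor would hide any bench difference.
5. Run identical tests on both versions. Curvature might also reflect leaf optics, so neither version automatically wins.
6. Keep the standard comparison if the benches have similar factors and the tests agree. Otherwise, present both, trust their shared conclusions and mark the rest as model-dependent.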